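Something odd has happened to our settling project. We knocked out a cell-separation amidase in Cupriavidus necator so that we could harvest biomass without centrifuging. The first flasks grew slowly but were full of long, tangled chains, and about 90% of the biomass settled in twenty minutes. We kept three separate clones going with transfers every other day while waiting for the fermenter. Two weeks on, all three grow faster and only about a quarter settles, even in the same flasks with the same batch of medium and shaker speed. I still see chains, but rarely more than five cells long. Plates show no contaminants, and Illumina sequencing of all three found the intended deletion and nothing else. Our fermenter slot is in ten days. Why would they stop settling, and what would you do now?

Your cultures most likely adapted during the transfers. Amidase mutants can grow faster and lose their longest chains within about five passages, even when sequencing finds no suppressor. Faster growers take over, and sampling above settled cells would enrich short chains further. I'd return to the earliest frozen stocks today and minimize growth before the fermenter.

There are three explanations worth checking, in this order.

1. The cells are compensating, perhaps through another wall hydrolase or its regulator. Altered expression without a mutation is possible, though unproven. So is an insertion sequence or amplification, and routine Illumina variant calling often misses both. Reanalyze the reads against the parent with breseq, inspecting new junctions and coverage. Nanopore sequencing of the three passaged cultures and parent can wait until after the run, since another clean result wouldn't rule out adaptation.

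2. The sequencing missed a mixed population. Several different suppressors could each fall below the calling threshold, so rerun in polymorphism mode and test settling from six to ten colonies per line. Also check that the DNA was collected after settling declined.

3. The cultures are now at a different physiological stage when tested. Growth phase affects chain length, and stored PHB makes cells denser. If settling returns at a matched stage or after nitrogen limitation, adjust the harvest time.

The quickest test is to grow early stocks beside the current cultures and measure twenty-minute settling and chain lengths, including clumps, in exponential and stationary phase. If only the early stocks settle, the change came with passage, and you needn't identify it before the run.

Freeze single-use seed vials from a culture that settles well, use only one or two seed stages, and check settling just before inoculation. Prepare all three clones so you can choose the best, and run batch or a short fed-batch to limit further selection. Check in flasks that settling lasts for as many generations as the seed stages and run will need.

If you have no early stocks, try the original plates, or repeatedly settle a culture and keep the bottom fraction, then streak it and screen small or sticky colonies for long chains. Start remaking the deletion too, although ten days is tight, and freeze new isolates immediately. Test chitosan flocculation as a harvest backup. Longer term, if you identify a compensating hydrolase, deleting it may stabilize the trait.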